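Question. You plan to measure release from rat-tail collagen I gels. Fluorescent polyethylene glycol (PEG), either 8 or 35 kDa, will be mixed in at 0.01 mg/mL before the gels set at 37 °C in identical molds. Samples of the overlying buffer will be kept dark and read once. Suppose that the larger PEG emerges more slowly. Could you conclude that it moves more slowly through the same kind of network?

Model answer. Photobleaching is an unlikely explanation, since each sample is illuminated only once.

A subtler issue is that the probes are present while the network forms. A polymer that fills much of a solution can alter what assembles there, so two probes might create two different gels. At 100% fractional volume occupancy, 8 kDa PEG gives long, thick collagen bundles that even cold gelation doesn't match. Larger PEG gives smaller fibers, possibly through viscosity, and uncrowded gels are finest.

That effect requires crowding, however. Full occupancy takes roughly 200 mg/mL of 8 kDa PEG, twenty thousand times the amount here, and the 35 kDa probe also occupies a negligible volume. Both gels are effectively uncrowded. Cast them as planned, compare the fractions released over time, and conclude that the larger probe moves more slowly through equivalent networks.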